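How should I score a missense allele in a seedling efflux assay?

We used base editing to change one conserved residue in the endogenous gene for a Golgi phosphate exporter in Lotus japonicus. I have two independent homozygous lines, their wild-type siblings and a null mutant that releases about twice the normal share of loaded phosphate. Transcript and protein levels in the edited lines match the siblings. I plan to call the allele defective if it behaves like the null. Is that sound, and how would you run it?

The standard approach is to read null-like efflux as loss of function, and its weakness is that a heavily overexpressed, working Golgi exporter can give the same reading. A little of the excess probably reaches the plasma membrane and releases phosphate there. But you edited the endogenous gene, and both transcript and protein are at sibling levels. Nothing is overexpressed, so your interpretation is sound.

1. Grow both edited lines, the siblings and the null together, with several independent batches of seedlings at the same stage. Include every genotype on each assay day, since the comparison with those two controls decides the answer.

2. Let the seedlings absorb radiophosphate for roughly two hours. Rinse them in cold solution to remove external label, keeping the timing equal for all samples.

3. Transfer them to medium containing nonradioactive phosphate and sample it at fixed intervals. Count the tissue at the end.

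4. Work out the fraction released as M / (M + T), where M is the total count released, including withdrawn samples, and T is the count still in the seedlings at that time. This allows for differences in loading.

5. Repeat with labelled sulfate. If its release is similar across genotypes, general membrane damage is an unlikely explanation for any phosphate difference.

6. Estimate each edited line's difference from the siblings and from the null, with confidence intervals, treating batches as the replicates.

If both lines resemble the null, call the allele defective. If both resemble the siblings, the substitution is tolerated under these conditions, and reproducible intermediate values indicate partial function. Should the two lines disagree, check for additional edits before interpreting either.

A defect could lie in transport itself or in delivery to the Golgi, so describe it as loss of function. You need no extra promoter constructs or overexpression controls to make that call.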